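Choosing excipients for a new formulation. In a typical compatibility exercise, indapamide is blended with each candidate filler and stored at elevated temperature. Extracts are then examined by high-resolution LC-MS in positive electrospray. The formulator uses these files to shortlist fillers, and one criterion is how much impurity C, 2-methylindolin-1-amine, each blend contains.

A sound shortlist depends on following the right ion. Readily oxidised amines may be detected largely as [M+H−2H]⁺, so a search for [M+H]⁺ alone can clear an unsuitable filler. For impurity C, extract m/z 147.0917 within ±0.003 Da and regard the weak 149.1073 signal as corroboration. Experience with this choice is limited, so verify it in a freshly spiked blend extract.

Count only the peak eluting with authentic impurity C. Its aminoindole degradant gives a protonated ion of identical formula, and the two must be distinguished by retention time.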